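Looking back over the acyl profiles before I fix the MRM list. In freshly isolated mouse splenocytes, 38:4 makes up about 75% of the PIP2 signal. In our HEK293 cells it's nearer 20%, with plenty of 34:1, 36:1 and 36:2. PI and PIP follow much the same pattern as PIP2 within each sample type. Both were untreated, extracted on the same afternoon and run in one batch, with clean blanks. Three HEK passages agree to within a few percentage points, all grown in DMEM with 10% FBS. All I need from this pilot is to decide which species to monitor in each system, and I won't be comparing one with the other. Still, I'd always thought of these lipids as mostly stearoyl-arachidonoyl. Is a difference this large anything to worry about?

No, that difference is expected. Primary mouse cells and tissues are usually rich in 38:4, whereas many established lines carry much more of the shorter, less unsaturated species. Medium with 10% FBS supplies relatively little arachidonate, which is part of the reason. Your consistent passages and matching PI, PIP and PIP2 profiles support a real difference, so go ahead and fix the list.

1. For splenocytes, use 38:4 as the main readout and add the next two or three species in your pilot, probably from 38:3, 36:4 and 38:5.

2. For HEK293, monitor 34:1, 36:1, 36:2 and 38:4, plus anything else above about 5%, aiming to cover 80 to 90% of the signal.

3. Within each system, follow the same species for PI, PIP and PIP2, along with your internal standards, so that ratios are like for like. Keep about 12 to 15 points across each peak.

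If you include 38:3, correct for the M+2 isotope signal from 38:4 unless they separate chromatographically. It's also worth reserving one FBS lot and harvesting at a consistent density, since both can shift the HEK profile. Look at the species individually in your first treatment experiment before summing them, as they needn't all respond equally.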